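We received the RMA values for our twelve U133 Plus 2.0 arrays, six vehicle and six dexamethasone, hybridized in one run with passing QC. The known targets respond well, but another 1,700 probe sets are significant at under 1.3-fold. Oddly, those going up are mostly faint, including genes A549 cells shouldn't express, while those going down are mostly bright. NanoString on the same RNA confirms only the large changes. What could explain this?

This looks like intensity-dependent skew left after RMA, since unexpressed genes are moving and NanoString disagrees. There are two main candidates:

- The dexamethasone arrays may have higher background or weaker labelling, perhaps from being prepared as a group.
- Unbalanced up- and down-regulation may be distorting normalization.

If the MA plot tilts, apply global rank-invariant set normalization to your RMA values. Discard the probe sets whose ranks vary most across arrays in four equal rounds, re-ranking each time, leaving 5,000. Using only these, to protect real changes, fit lowess (span 0.25) to each array's MA plot against the 25% trimmed mean across arrays. Subtract the curve from all probe sets and retest. Success means a flat MA plot and agreement with NanoString.

Also compare raw intensity densities, background and cRNA yields by treatment and preparation order. If background or yield differs, try GCRMA before the correction.

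Either way, drop probe sets called absent in both groups and use limma's treat() at 1.2-fold. If the trend persists, report only the large changes, or relabel the RNA in randomized order.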